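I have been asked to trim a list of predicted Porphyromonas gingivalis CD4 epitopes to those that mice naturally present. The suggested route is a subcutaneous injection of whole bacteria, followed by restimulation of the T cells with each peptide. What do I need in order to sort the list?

I cannot cross anything off for a blank well, because priming this way with this organism can miss a naturally presented epitope. That rests on a lone observation with no priming control, but a discarded candidate never gets another chance. I need to expand the rare cells first, then ask whether processed bacteria stimulate them. Peptide alone cannot answer that, since it can bypass processing. I will immunize with peptides in adjuvant, restimulate with peptides and killed bacteria in parallel, and keep the candidates that pass both.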